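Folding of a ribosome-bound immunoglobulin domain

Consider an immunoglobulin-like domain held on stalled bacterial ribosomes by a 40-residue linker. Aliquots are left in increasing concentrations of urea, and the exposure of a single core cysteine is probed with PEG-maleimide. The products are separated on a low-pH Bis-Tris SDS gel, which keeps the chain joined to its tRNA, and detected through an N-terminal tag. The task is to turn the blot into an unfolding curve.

Locate the bands before measuring them. Despite SDS, peptidyl-tRNA can run faster after incubation at intermediate urea concentrations, so boxes at a fixed height may miss signal. Repeat the series without PEG-maleimide, digest part of each incubated sample with RNase A, and run both portions together. If the digested chains form a level row, the dip depends on tRNA and should not be read as unfolding or cleavage. Then place boxes lane by lane and measure folding as labelled/(labelled + unlabelled). The evidence comes from one protein system, so establish the shift's extent on your own gel.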